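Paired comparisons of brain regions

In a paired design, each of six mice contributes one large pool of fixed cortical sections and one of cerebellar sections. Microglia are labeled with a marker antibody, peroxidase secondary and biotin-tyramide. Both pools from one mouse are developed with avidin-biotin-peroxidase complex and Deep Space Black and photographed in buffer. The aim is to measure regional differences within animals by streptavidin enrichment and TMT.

Customarily, the photographed tissue is discarded for fear of blocked capture, which here forfeits an entire animal over interference that hot detergent appears to overcome.

Keep that pair. Sonicate each of the twelve pools in 4% SDS, 1% deoxycholate and 50 mM TEAB, incubate at 99 °C for one hour, and halve the SDS concentration before enrichment. Use one channel per pool.

Experience with stained tissue is still limited, so establish that both pools cluster with their respective regions and that their raw totals are typical. Reconsider inclusion only if they deviate consistently beyond the variation among unstained mice.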